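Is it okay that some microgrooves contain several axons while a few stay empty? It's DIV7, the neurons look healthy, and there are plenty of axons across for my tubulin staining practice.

Yes, that is entirely normal. Axons find the groove entrances largely by chance, so occupancy depends on how many neurons settled nearby. Standard grooves are about 10 µm wide and easily hold several axons, which tend to follow one another. With healthy neurons and plenty of crossings at DIV7, you can go ahead and stain.

I would fix in warm 4% paraformaldehyde with 4% sucrose for 15 to 20 minutes, since cold buffer depolymerises microtubules. Wash three times in PBS, permeabilise in 0.1 to 0.2% Triton X-100 for 10 minutes, and block in 3% BSA for an hour. Anti-βIII-tubulin at around 1:500 to 1:1,000 overnight at 4 °C is a good starting point, followed by three washes, an hour in secondary at 1:500 with DAPI, and three more washes.

The main thing to practise is gentle liquid handling. Remove fluid only from the reservoirs, leave the main channels filled, and pipette slowly, because bubbles and fast flow strip axons off. Antibodies enter the grooves slowly, so keep one side about 50 µl fuller during incubations and washes to drive flow through them. Dim staining in the middle of a groove usually just reflects poor access.

For pictures of individual axons, look a little beyond the groove exits, where the bundles fan out. If a later experiment needs more grooves filled, seed a more concentrated suspension so that more cells settle near the entrances.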